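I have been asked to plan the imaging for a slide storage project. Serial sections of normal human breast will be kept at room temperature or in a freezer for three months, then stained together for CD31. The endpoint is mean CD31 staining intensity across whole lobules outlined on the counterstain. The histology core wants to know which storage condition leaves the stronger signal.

Lobules and CD31 make me pause. Capillaries there can stain for CD36 with no visible CD31, which can pull vessel counts down. That varies from lab to lab, so for a density estimate I would check our stain against CD36.

But my endpoint is the CD31 signal itself, and I am inferring nothing about vessel number. Dim capillaries belong in the result, and outlining on the counterstain keeps them in. I will stain for CD31 alone, fix the imaging settings, subtract background and compare matched lobules between storage conditions.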